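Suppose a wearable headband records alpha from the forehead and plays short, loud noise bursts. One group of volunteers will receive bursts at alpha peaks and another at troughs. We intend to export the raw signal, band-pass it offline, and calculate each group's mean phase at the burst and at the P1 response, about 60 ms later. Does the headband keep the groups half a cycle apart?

Begin with an undisturbed rhythm of frequency f. Its phase advances as φ(t) = φ(0) + 360°ft. At 10 Hz, both groups advance 216° in 60 ms, so their separation remains 180°.

The recording also contains a response to the burst. In a simple additive model, write the groups' filtered complex signals as E + A and E − A, where A is the rhythm and E is the shared response. When E is small, the two point in opposite directions. When E dominates, they point the same way, however accurately the bursts were timed.

How much E is present at a given moment depends on the filter. A zero-phase filter draws on later samples, whereas a causal one cannot. In practice, with loud sounds, both put the means on target at onset. By P1, the zero-phase means are nearly in phase and the causal means remain nearly opposite. My own view is that the model captures the reason, with later evoked activity spreading backward into the estimate, although a true reset followed sluggishly by the causal filter could look the same.

It follows that we need both estimates at both times.

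1. Apply the zero-phase band-pass and Hilbert transform, and read each trial's phase at onset and P1.
2. For the causal estimate, Fourier transform a raw window ending at each of those times.
3. Zero the negative frequencies and double the positive ones.
4. Multiply by the complex response of a causal band-pass from 0.75 to 1.25 times the wearer's alpha frequency.
5. Invert the transform and take the final sample's angle.
6. For each group, method and time, calculate the mean phase as arg(Σ exp(iφ)), then compare the separations.

Nothing in this derivation makes either P1 value the rhythm's true phase, so report each under its method's name. If both methods put the groups on target at onset, accept the headband's timing and keep the recordings.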